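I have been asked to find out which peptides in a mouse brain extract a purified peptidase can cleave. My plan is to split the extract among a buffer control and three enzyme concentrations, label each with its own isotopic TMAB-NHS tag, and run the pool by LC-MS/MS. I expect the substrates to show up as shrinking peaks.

Above all, I must set aside every peptide containing Cys, Tyr or His, even when it looks unmodified. In TMAB-labeled tryptic libraries treated with carboxypeptidase D, these peptides fluctuate between channels regardless of dose, so a shrinking peak can be a false substrate. My brain extract may be unaffected, but I will filter as a precaution. That is a workable choice, without a demonstrated advantage over keeping everything.

I will shuffle tags between replicates, since real cleavage follows the enzyme. My search will assume no enzyme specificity, put TMAB on N-termini and Lys, and allow oxidized Met, mono- and diiodinated Tyr and His, and cyanylated Cys.

For retained peptides, cleavage is 1 − (enzyme intensity / control intensity). At the top concentration, my working categories are good for 60% or more and weak for 20% to just under 60%. Rising products get their own table.

I will hand over the filtered substrate list, state how many peptides I removed, and mark preferences for the three residues as untested.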